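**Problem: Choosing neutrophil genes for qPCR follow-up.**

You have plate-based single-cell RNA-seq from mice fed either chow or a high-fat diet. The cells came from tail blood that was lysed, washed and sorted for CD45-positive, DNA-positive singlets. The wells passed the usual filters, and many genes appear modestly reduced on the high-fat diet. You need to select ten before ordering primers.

Those gates never exclude a red cell travelling beside a neutrophil. Even after lysis, perhaps two wells in five contain globin, sometimes enough to make other genes look reduced.

**Remedy:** Before ranking candidates, calculate each well's mean log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Refit the diet comparison with that covariate, split into tiers wherever its histogram shows valleys. Keep clear neutrophils with enough non-globin reads, and choose genes whose changes also hold in globin-free wells. Carryover rates are poorly established, so check yours under each diet.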